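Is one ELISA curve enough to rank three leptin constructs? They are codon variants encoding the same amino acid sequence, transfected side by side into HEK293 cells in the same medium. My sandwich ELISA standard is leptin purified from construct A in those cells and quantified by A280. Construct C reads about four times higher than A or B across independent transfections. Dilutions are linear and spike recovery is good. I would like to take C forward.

Yes, one curve is enough. A shared standard becomes risky when the proteins themselves differ, for example in sequence or glycosylation, because one may be detected less efficiently once captured, even if each antibody alone binds them equally. Each protein then needs its own standard.

Your constructs differ only in codons. They make the same protein in the same host, so your standard already matches all three. Interpolate the wells within the curve's working range, multiply by the dilution factors, and average across transfections. The higher reading supports taking C forward.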